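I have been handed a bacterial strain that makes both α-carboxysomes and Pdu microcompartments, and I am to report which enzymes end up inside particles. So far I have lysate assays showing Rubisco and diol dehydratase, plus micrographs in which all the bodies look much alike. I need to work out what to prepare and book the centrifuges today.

My first thought is that particles of one size should come down in one preparation. But that would only tell me what that procedure recovers. With this pair, either standard purification can return its own enzyme and no detectable activity from the other. I could end up calling a properly packaged enzyme unencapsulated.

Could I design a compromise protocol? Nobody knows what causes the selection, so I would be guessing.

I will therefore divide the cells while they are intact and follow both recipes as written. Carboxysomes need sonication with CelLytic B, clarification, a 47,000 × g pellet and a 10–50% sucrose gradient at 105,000 × g, so I must book the ultracentrifuge. Pdu compartments need gentle B-PER II and lysozyme lysis, clarification and a 20,000 × g pellet.

Each product gets both enzyme assays, both shell blots and electron microscopy. Shell proteins mix, so blots alone cannot identify the population. I will save every discarded fraction to trace missing activity. Since this behaviour is documented in just one host, I will also take single-operon strains through both routes.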